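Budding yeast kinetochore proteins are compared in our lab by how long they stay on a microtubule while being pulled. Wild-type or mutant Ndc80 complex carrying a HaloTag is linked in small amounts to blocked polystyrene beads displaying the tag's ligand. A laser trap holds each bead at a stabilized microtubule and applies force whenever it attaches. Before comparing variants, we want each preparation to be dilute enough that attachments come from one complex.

1. **Split the tagged complex between normal beads and beads made without ligand.** Treat both alike from blocking through measurement, and include a no-protein sample. Ligand-free beads may give a solitary attachment, probably because an adsorbed complex holds until the trap peels it off the blocker. Only a control containing the complete complex can detect this.

2. **Wait for a second, separate attachment under force before marking a bead positive.** A stripped complex cannot return, whereas a coupled one can. Marking at first contact exaggerates activity even with covalent chemistry. Should ligand-free beads also repeat, strengthen the washing or increase the required number.

3. **Log solitary attachments on their own line.** Those beads still count as tested, but their times are excluded. A failing anchor adds to the detachment rate and could make a variant seem weaker than it is.

4. **Set the observation time for each variant.** Measure the attachment rate k on repeaters and choose T so that exp(−kT)(1 + kT), the chance of overlooking a real complex, is small. Expect to overlook about 40% at kT = 2 and under 2% at kT = 6. Make sure the bead stays at the microtubule.

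5. **Titrate until the positive fraction f is roughly 0.1.** Calculate λ = −ln(1 − f). The predicted share of positives with multiple complexes is 1 − λexp(−λ)/f, or around 5%. For a cautious estimate, also calculate it with solitary attachments counted as positive.

6. **Follow each positive through tens of attachments.** Any stepwise release disqualifies its lifetimes, although it stays positive. Check the share of such beads against step 5, as it can be as high as 30%.

7. **Sign off only when the checks agree.** Controls should hardly ever repeat, more protein should yield more positives, and beads of one variant should give similar lifetimes. Even then, the binding unit could be an oligomer.

We borrow this rule from qualitative observations on a single actin-binding protein, so confirm it through step 1. It is unsuitable for variants that force alters permanently or that reattach too slowly to observe.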